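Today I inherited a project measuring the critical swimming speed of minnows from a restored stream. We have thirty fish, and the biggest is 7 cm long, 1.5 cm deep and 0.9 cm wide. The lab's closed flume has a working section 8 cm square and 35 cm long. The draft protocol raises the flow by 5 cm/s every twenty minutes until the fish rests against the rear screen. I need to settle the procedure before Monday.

The check that matters most is how much of the section my biggest fish occupies. Its area is π × 1.5 × 0.9 / 4, or 1.06 cm². Dividing by 64 cm² gives about 1.7% blockage.

I would worry if that were approaching the traditional 10% limit. There, faster water around the body and restricted swimming probably combine to lower critical speed, by roughly a fifth, and the usual correction restores little of it. My fish are already near the 2% recommended for accurate work. They also have five body lengths between the screens, which exceeds the four needed for bursting and recovering position.

So I will use the flume and protocol as they stand. I will calibrate the velocity, let each fish settle, and apply the same fatigue criterion throughout. Critical speed is the last completed speed plus 5 cm/s multiplied by the fraction of the final twenty minutes that the fish swam. The fish and section dimensions will go in the methods, and we can start on Monday.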